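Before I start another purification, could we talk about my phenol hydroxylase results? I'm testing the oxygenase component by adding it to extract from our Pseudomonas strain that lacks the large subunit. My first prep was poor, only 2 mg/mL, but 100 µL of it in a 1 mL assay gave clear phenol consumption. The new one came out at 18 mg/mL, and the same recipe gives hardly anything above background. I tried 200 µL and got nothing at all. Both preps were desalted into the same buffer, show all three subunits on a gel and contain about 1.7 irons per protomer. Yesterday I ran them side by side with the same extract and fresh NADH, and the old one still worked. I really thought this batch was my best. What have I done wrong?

Probably nothing, and this may well be your best batch. The same recipe now delivers 1.8 mg of oxygenase instead of 0.2 mg. The extract supplies a fixed amount of reductase and regulatory protein, and a large excess of oxygenase can spread them so thinly that few molecules have both. Getting even less from 200 µL fits that.

Dilute a little of the new prep ninefold in desalting buffer and assay 100 µL beside the old one. Include 25, 50 and 200 µL of the dilution, keeping the total volume constant.

- If activity returns, the prep is fine. Dose by mass from now on, and compare batches where the rate rises linearly with protein.
- If you need higher rates, add more extract or purified partners, titrating the regulatory protein because too much can also inhibit.
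- If it stays inactive, mix 0.1 mg of each prep and compare with 0.1 mg of the old alone. Suppression suggests an inhibitor or damaged oxygenase competing for partners, while no change suggests inert protein. Try gel filtration to remove aggregates and small inhibitors.

Hold off on another purification until you've seen the dilution result. Keep the stock concentrated in small aliquots at -80 °C, and dilute only what you need that day.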